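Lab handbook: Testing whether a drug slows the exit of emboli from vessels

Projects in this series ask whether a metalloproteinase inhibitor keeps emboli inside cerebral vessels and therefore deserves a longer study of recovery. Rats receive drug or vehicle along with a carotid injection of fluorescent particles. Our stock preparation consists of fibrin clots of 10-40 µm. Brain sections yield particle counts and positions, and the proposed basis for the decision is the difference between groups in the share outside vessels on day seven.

1. Use 15-25 µm polystyrene beads for the day-seven comparison. Small fibrin clots can disappear from rat vessels and parenchyma within 24 hours, even though mice retain clots for days. Both groups could therefore have nothing to score, whatever the drug does. Expect most beads to remain intravascular through day three, with about half leaving or outside by a week.

2. Give fibrin its own pilot, because bead proportions do not transfer to degradable clots. Collect immediately after injection and at 1, 3, 6 and 24 hours. These times are untested, and rapid clearance rests on little evidence, so check our own stock. The first collection shows that clots arrive and stay labeled through processing.

3. Mix a known number of contrasting beads into every clot dose, and exclude rats with few or none. Otherwise, a failed injection looks like clearance. Keep bead doses low, since they cause occlusion and leakage themselves.

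4. Count clots and beads in the same sections. Divide each time's clot-to-bead ratio by the ratio immediately after injection to estimate the fraction left, remembering that fragments can inflate it. Compare drug and vehicle on fibrin only while enough remains to score.

5. Give intravenous lectin and stain for laminin, so that both the perfused lumen and the basement membrane are visible. Record particles as luminal, outside the lumen but within laminin, or beyond laminin.

6. If no particles turn up, record how much tissue was searched and leave the share undefined. Entering zero would wrongly say that emboli had stayed inside vessels.

7. Limit the conclusion to the particle tested. Beads without fibrin support clearance if the early control was positive, but identifying the route takes early or live imaging, or impaired fibrinolysis. Larger, lysis-resistant, cholesterol or calcified emboli may last much longer.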